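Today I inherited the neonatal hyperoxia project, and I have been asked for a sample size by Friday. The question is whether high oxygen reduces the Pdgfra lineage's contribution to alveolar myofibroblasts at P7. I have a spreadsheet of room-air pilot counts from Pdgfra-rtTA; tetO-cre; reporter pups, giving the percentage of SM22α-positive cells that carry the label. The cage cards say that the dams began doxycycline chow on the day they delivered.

Before I use this mean and variance, I need to know whether they describe the lineage or the drug supply. These pups got doxycycline only by nursing, which probably provides too little. My baseline could be artificially low, and if oxygen changes feeding, a labeling difference could pass for a biological effect.

I will repeat the pilot with direct dosing. Dams will stay on plain food while pregnant. At P0, before oxygen exposure, I will inject every pup intraperitoneally with 100 mg/kg doxycycline, which is 16 µL of a 10 mg/mL solution for a 1.6 g animal. Dams will then eat 625 mg/kg doxycycline chow until P7.

I cannot just rescale the old counts, because the shortfall with chow has only been described qualitatively. I will keep some chow-only pups to see it for myself, plus undosed controls for background. In both atmospheres, I will measure what fraction of PDGFRα-positive cells is labeled. Finding that most labeled cells express SM22α would not reassure me, since sparse labeling could give that too. The sample size will come from the new counts.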